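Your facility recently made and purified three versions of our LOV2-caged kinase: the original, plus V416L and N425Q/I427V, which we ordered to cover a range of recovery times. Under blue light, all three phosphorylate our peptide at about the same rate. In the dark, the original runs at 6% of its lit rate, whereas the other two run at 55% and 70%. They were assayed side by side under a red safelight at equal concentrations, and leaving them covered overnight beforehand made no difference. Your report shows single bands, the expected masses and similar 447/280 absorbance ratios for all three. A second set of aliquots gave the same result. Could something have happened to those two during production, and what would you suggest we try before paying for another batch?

My best bet is that the mutations themselves have weakened the cage, so another batch would probably behave the same. Substitutions around the flavin are chosen for their recovery times, but both fast and slow ones can raise dark activity in a fusion, possibly by loosening the dark structure that holds the Jα helix. This varies between designs and may not apply to your kinase, so check before reordering.

Production looks sound. Similar 447/280 ratios argue against missing flavin, and uncaging over half the enzyme by clipping should have shown on the gel or mass spectrum. Stray light is also unlikely: overnight is ample even for the slow V416L, and N425Q/I427V should reset in seconds. Misfolding or aggregation remains possible, since those checks can miss it and a second aliquot would share the problem.

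With the protein you have, I would try these, using the original as the control:

- Record dark and lit spectra, then follow recovery at 447 nm. Normal fine structure, bleaching and full recovery indicate an intact flavin pocket. Allow several hours for V416L and take sparse readings, since the beam can activate it.
- Run size exclusion in dim red light and assay the main peak straight away. If dark activity falls towards 6%, repurifying should rescue the batch. If a clean peak elutes like the original and still leaks, blame the design.
- Repeat the assay at two or three lower enzyme concentrations, and about 10°C cooler. Dilution checks that the lit rates aren't hitting an assay ceiling, while tighter caging in the cold suggests marginal stability.

If it is the design, try V416I for slower recovery and T418S, I427V alone or V416T for faster recovery. Make several, since any of them could leak too, particularly V416T. You could also add G528A/N538E, if not already present, to stabilise the Jα helix, though this may cost some lit activity. Screen small preps beside the original for dark/lit ratio before scaling up. Then time how fast kinase activity falls after the light goes off, since the change can be much smaller than in isolated LOV2.

Meanwhile, imidazole at tens of millimolar or more speeds LOV2 recovery, so the original could give you a faster range now, provided the kinase tolerates it.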